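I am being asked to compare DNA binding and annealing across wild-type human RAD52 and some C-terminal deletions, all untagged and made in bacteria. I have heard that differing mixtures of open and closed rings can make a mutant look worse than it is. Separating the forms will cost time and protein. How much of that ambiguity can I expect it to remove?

I should separate the forms and compare open with open, because that removes the part of the difference caused by unequal proportions. That part could be the whole apparent defect. One lab's closed rings have roughly a tenth of the affinity for single-stranded DNA, and deleting 239–290 or 401–418 enriches them, with no sign of the form on SDS-PAGE.

I can't promise a percentage, since results vary by lab and other deletions need checking. I'll put every protein through high-resolution cation exchange (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl) and identify peaks with electron microscopy class averages. For mixtures, I'll hold the salt at the early, open peak for five column volumes, finish the gradient, then gel-filter and assay each pool.

Two limits remain. My ring concentrations, at ten subunits for open and eleven for closed, will be nominal, because open rings can be smaller and dilute samples can contain many monomers and short oligomers. Separation also cannot rescue a mutant that shares no form with wild type.

I'll spend the protein, and assign functions only from defects that persist between matching pools.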